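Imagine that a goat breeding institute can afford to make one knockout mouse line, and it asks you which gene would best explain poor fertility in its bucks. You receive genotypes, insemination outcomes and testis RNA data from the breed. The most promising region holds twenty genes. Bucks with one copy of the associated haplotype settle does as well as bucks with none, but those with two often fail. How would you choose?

Your choice depends on which statistics you feed the gene tests. Additive ones blur this recessive signal by expecting carriers to be intermediate. So scan with codings 1/0/0 and 0/0/1, take the better result per variant, and flip the 1/0/0 signs. If that sharpens the peak, pass everything, unfiltered, into S-PrediXcan and colocalization. Yes, the expression and splicing weights assume dosage, but RNA can respond to one copy while fertility needs two to fall. This is a lightly tested approximation, so check background inflation and demand colocalization before ordering mice.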